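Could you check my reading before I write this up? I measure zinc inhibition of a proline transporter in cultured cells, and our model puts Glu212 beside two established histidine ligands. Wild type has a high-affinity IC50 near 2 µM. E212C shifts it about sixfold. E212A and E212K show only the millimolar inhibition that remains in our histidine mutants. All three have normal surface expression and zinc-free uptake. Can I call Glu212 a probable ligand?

Yes, go ahead. Such assignments become suspect when alanine leaves inhibition unchanged and the argument rests on modest lysine or cysteine effects, which can occur at positions that do not touch zinc. Your alanine mutant, however, loses high-affinity inhibition while remaining well expressed and active. The side chain is needed, as the model predicts.

Report Glu212 as a probable ligand, lead with E212A, and present the other substitutions as support. Experience with these mutant patterns varies between labs, so check the contact against a zinc-bound structure if one becomes available.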